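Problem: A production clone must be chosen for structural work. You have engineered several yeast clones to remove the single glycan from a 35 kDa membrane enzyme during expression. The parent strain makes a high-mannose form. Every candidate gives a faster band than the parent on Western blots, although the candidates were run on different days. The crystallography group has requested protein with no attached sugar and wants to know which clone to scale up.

Likely difficulty: Losing most of a glycan and losing all of it both produce a faster band. Comparison with the parent could therefore select a clone that leaves sugar behind.

Action: Make two references by completely digesting denatured parent protein, one with Endo H and one with PNGase F. Counter SDS with nonionic detergent before adding PNGase F. The Endo H reference retains one GlcNAc and can run perceptibly higher despite the mere 0.2 kDa difference. Put the references in neighboring lanes, and place each candidate beside a PNGase F lane. Reduce loading until the bands are narrow and similarly dark.

If the references separate on repeated runs: Shortlist clones that align with the PNGase F product. Set aside those running slightly higher, even if PNGase F fails to shift them, because it does not efficiently remove a lone GlcNAc.

If the references run together: The blot cannot make this selection. This may well happen, since single-sugar separation is only thinly documented. Check the candidates by mass spectrometry before committing to a large culture.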